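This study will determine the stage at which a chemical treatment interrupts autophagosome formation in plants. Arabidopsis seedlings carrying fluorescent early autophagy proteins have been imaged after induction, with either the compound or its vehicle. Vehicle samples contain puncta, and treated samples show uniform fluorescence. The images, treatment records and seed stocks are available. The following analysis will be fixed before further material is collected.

The stage will be assigned from two separate outcomes, early-protein membrane association and ATG8 lipidation. Images alone could place the block too early, because proteins can lose visible clustering while remaining on, or accumulating on, small membranes.

1. We will prepare uninduced, induced vehicle and induced compound groups, matching the imaging lines, tissue, dose and duration.
2. Tissue will be homogenized in cold sucrose buffer without detergent and cleared twice at 1,600 × g for 15 minutes. After reserving total lysate, we will collect membranes at 137,000 × g for 20 minutes.
3. Lysate, supernatant and pellet will be probed for ATG12–ATG5, ATG18 and ATG4. Lysates will reveal altered abundance or conjugation. PIP2;7 and UGPase will verify the membrane and soluble fractions, respectively.
4. Within each experiment, we will calculate R = (target/PIP2;7 in the compound pellet) ÷ (target/PIP2;7 in the vehicle pellet).
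5. ATG8–PE will be resolved on 13% gels containing 6 M urea and identified by its absence from an atg5 null. Sampling at about 30 minutes will limit losses through turnover. A time course with and without concanamycin A will help distinguish production from degradation.

An R reproducibly below one, with stable totals, will support impaired recruitment or retention. An R near or above one with reduced ATG8–PE will indicate a probable block after association and at or before lipidation. Preservation of both outcomes will suggest an assembly defect. It will not establish normal initiation, since Arabidopsis can lipidate ATG8 without ATG13 or ATG9.

Crude pellets contain mixed membranes and sometimes aggregates, so flotation will be used to test for aggregation. Stalled phagophores will remain an inference unless immunoelectron microscopy supports that location. We will also check viability and seek genetic confirmation, because a single compound provides limited evidence about its intended target.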